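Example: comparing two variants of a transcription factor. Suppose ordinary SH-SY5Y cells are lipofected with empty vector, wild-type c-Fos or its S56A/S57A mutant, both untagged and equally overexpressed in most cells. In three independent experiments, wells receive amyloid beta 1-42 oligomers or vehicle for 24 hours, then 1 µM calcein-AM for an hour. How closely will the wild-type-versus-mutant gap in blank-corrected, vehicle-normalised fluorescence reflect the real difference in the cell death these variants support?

Your signal depends on cells taking up calcein-AM, cleaving it and retaining the product, so the question is whether anything changes fluorescence per living cell differently between the variants. Untagged c-Fos adds no fluorescence, while residual lipid, peptide vehicle and background hydrolysis in the medium are shared across constructs and largely handled by your blanks and normalisation.

Dye export deserves a thought, because calcein-AM is a P-glycoprotein substrate and AP-1 can influence transporter expression. However, a steady difference in export or esterase activity divides out against each construct's own vehicle wells. To mislead you, it would have to be large, induced by amyloid and specific to one variant, and nothing here suggests that. Likewise, oligomers can make membranes leaky, but both groups receive the same preparation, and substantial calcein loss mostly marks the injury you want to measure.

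Calcein also reports surviving cells, so slower growth can resemble death. Baseline growth differences cancel too, leaving only variant-specific arrest under amyloid. SH-SY5Y cells divide slowly enough that this should contribute little over 24 hours, although it could matter for a gap of a few percentage points.

I would expect the gap to track the real difference in amyloid-induced death well, in both direction and approximate size, with lower normalised fluorescence marking the variant that supports more death. The untransfected minority will shrink it modestly: as a rough illustration, 80% transfection would turn a true 20-point gap into about 16 points.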